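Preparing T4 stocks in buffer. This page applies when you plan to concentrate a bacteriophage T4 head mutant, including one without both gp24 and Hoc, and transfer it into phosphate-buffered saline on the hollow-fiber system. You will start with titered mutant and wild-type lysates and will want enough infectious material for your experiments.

1. Pilot small samples beside wild type, because T4 missing both proteins loses more infectivity here than other tested variants.
2. Include untouched lysate and a 100-fold dilution in buffer, matched for time and temperature, since the cause is unresolved.
3. Run size exclusion too, because it supplies infectious stock, though diluted and not necessarily with more phage.
4. Plaque inputs and outputs in replicate that day. Divide output titer × volume by input titer × volume, because concentration conceals losses.
5. Commit your stock to the route with the best repeatable recovery.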